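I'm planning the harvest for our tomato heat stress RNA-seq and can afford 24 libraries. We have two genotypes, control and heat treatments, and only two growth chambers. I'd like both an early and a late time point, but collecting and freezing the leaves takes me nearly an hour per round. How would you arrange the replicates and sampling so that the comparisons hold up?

I'd run the experiment three times, with one library per genotype, treatment and time point in each run, giving eight per run and 24 overall. Swap which chamber is hot between runs, because otherwise heat and chamber are inseparable, however many plants you sample. Three runs leave the swap slightly uneven, but give you real replication of the treatment.

Randomize both genotypes within each chamber and let them acclimate for several days. For each library, pool the same leaflet position from three or four plants, using separate plants at each time point to avoid wound responses. A reasonable starting point is 25°C versus 38°C, sampled at 1 and 25 hours, so both harvests fall at the same time of day. Start a couple of hours after lights on, always take matched controls, and water well so heat doesn't become drought.

Splitting into runs also eases your harvest problem, as each round is now only four pools. That matters because the early heat response changes within minutes. Prelabel foil packets, keep liquid nitrogen beside the chambers, and freeze each leaflet immediately, leaving any weighing for later. Alternate chambers, randomize genotype order and record the times. If a round still takes over 15 minutes, stagger when plants enter the heat so exposure is equal, moving their controls in the same way.

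Extract RNA in batches by run and sequence all libraries together. Fit run plus genotype, treatment, time and their interactions in edgeR or DESeq2. The genotype by treatment interaction tells you whether the genotypes respond differently. If that is your main question and you expect subtle differences, one time point with six replicates across two or more swapped runs gives more power.

If three runs won't fit, do two with chambers swapped, splitting the three replicates between them and recognizing that pools sharing a chamber aren't independent heat treatments. Either way, freeze spare pools so a failed extraction doesn't cost you a replicate.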